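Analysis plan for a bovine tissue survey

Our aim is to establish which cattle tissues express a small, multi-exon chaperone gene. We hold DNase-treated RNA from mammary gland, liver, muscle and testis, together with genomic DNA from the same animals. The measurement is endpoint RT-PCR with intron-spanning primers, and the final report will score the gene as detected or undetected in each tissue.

We will first search cattle assemblies with the spliced mRNA for intronless matches, including within other genes' introns. Such retrocopies can retain both primer sites. When transcribed, they give a correctly sized band with clean no-RT controls, even where the parent is silent or deleted. Scoring by size could therefore credit the gene to the wrong tissues.

We will also amplify our animals' genomic DNA, where a cDNA-sized product suggests a copy. Copies absent from expression databases will remain candidates.

If copies match our primers, we will align them with the parent and select an enzyme that cuts only the parental amplicon. Every product will be run digested and undigested, beside pure parental product as a digestion control. A tissue will count as positive only if it yields the parental fragments and its product requires reverse transcriptase. Because uncut material can include heteroduplexes, we will sequence several clones and match their variants to genomic loci.

If no copy matches, we will score bands as usual. We will not infer transcript abundance from these endpoint reactions.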